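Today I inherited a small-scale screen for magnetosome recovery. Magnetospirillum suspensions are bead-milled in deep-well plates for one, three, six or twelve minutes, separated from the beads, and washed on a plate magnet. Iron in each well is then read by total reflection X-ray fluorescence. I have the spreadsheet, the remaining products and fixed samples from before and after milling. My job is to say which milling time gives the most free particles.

If I simply pick the largest iron signal, I may select a milling time too short to open the bacteria. X-ray fluorescence detects iron whether or not it is inside a cell, and the magnet holds intact cells too. More washing, or even a 60% sucrose cushion, would not reliably remove them. With perhaps only 25–45% of their iron in magnetite, they bring along plenty that lysis would have let me rinse away.

What I need most is u, the fraction still whole at each time. I will get it from before-and-after counts with a permeant DNA dye. Then I can estimate the ratio of signal to free magnetosome iron as 1 + ku/[f(1 − u)], trying magnetite shares, f, of 0.25–0.45 and cell-to-particle recovery ratios, k, of 0–1. If recovery is equal, one cell in ten left whole adds around 25–45%. Any lead within the calculated range proves nothing.

This is arithmetic rather than an established correction, so I will split the leading product, thoroughly disrupt half, and rewash both halves. If the disrupted half loses its cells and more iron, carryover is likely.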